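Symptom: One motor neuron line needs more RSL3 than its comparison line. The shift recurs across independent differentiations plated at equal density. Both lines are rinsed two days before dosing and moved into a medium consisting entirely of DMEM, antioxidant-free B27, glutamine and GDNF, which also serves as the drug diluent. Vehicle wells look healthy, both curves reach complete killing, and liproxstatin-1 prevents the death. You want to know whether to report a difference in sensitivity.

Dismissing the shift as a medium artifact would throw away a sound result. That suspicion belongs to assays in which β-mercaptoethanol or a similar additive is present during exposure, whether from the recipe, the diluent or leftover medium. Such a thiol can make vulnerable neurons appear resistant to RSL3 despite antioxidant-free B27. The effect has not appeared in every laboratory, so anyone using that additive should test matched wells with and without it.

Here, the medium and diluent contain no such supplement, and both lines were rinsed well before dosing. Proceed with the standard comparison.

Subtract the cell-free blank from every reading and express each treated well as a percentage of that line's blank-corrected vehicle signal. Fit an EC50 for each line in each differentiation. Compare the log EC50 values, treating differentiations as the replicates, and report the fold difference with a confidence interval. Together with the liproxstatin-1 rescue, a consistent shift supports the conclusion that one line is less sensitive to RSL3-induced ferroptosis under these conditions.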